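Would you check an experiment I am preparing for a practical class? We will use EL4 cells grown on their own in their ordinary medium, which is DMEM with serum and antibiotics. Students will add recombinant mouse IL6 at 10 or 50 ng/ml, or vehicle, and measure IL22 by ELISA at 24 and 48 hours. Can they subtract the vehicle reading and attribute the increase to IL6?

Yes, they can. That attribution becomes a problem when the medium contains IL7, as lymphocyte media often do. IL7 makes EL4 cells secrete more IL22 in response to IL6, although it induces none by itself, so its share stays in the answer after the baseline is taken away. Your recipe includes no added IL7, and there are no feeder cells to supply it. EL4 cells grow without it, so vehicle is the right baseline.

I would run the class as follows.

1. Start from one healthy culture. Wash the cells, resuspend them in fresh medium and seed equal numbers in equal volumes, with separate replicate wells for each harvest.
2. Add vehicle, 10 ng/ml IL6 or 50 ng/ml IL6. Match the amount of diluent and carrier protein so that IL6 is the only difference.
3. Treat the 50 ng/ml wells as the positive control. IL6 alone induces IL22 at that dose and does so less efficiently at 10 ng/ml, so tell students to expect a weaker signal from the lower one.
4. At 24 and 48 hours, count viable cells, spin them down and collect the supernatants.
5. Run the ELISA with a standard curve on every plate, diluting and repeating any sample that reads above its range.
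6. Multiply each concentration by the culture volume and divide by the viable count. From that value, subtract the mean per-cell value for vehicle at the same time point.

Rehearse it once with your own stocks. The system is working if the cells stay healthy and the higher dose gives a clear rise over vehicle. If it does not, check the cells, the IL6 and the ELISA standards before the class. Then go ahead with your three conditions and have the students credit the increase to IL6.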